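About 10 µM of the inducer IPTG can draw useful amounts of protein from a plasmid that ought to be silent. The plasmid is built for T7 polymerase, which the host bacterium lacks. Possibly the host's own polymerase reads it, and with many copies present, the yield can exceed the protein's natural level.

A plant hormone receptor redesigned to answer a different chemical offers a second surprise. At high doses it still responds weakly to the original hormone, probably because its pocket keeps some affinity, so two supposedly separate switches interfere. In each system, abundance appears to turn a feeble residual activity into a visible effect.

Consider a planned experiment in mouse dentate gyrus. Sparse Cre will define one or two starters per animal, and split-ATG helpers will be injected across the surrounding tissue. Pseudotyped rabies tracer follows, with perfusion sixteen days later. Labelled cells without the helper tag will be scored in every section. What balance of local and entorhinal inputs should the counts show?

The design exposes many cells to a construct that is meant to be inactive in nearly all of them. Wherever that is so, rare escapes can compete with the intended signal. Like the plasmid without its polymerase, a helper without Cre probably retains some output: enough TVA receptor for tracer entry, though apparently too little tag to see or glycoprotein for distant spread. Neither the split ATG nor pseudotyping prevents these false local inputs. They can match a starter's real ones, tilting the balance towards local wiring while entorhinal counts remain clean.

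The size of the tilt must be measured. Run several no-Cre animals with identical injections, sampling and sixteen-day survival, and verify the absence of distant labelling. Suppose that experimental brains average 20 local and 10 entorhinal cells, and controls average 8 local cells. The ratio falls from 2 to (20 − 8)/10, or 1.2. Next subtract the highest control count from each brain's local count. If that is 14, a brain with those average counts gives 0.6, and local dominance cannot be claimed.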